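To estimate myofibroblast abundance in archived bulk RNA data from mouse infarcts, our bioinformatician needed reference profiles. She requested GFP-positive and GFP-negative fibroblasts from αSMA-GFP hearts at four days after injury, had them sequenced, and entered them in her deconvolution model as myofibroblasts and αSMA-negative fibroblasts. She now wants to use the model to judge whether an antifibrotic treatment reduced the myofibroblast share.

Rebuild both references from fibroblasts sorted on αSMA protein before estimating any treatment effect. At day 4, the reporter can leave around 80% of αSMA-positive cells unlabeled, even though close to 90% of labeled cells are correct. Her negative reference therefore probably carries much of the myofibroblast program, while her positive reference may describe an unusual subset. The model could assign real myofibroblasts to the wrong category and misjudge the drug.

Begin with fresh day 4 hearts. Add fixable viability dye and surface antibodies, fix and permeabilize under conditions that preserve RNA, and stain αSMA in the presence of RNase inhibitors. Collect antibody-positive fibroblasts for one reference and fibroblasts lacking both antibody signal and GFP for the other. Verify RNA quality, αSMA and Acta2 before making fixation-compatible libraries.

Record GFP alongside the antibody, because the size of the mismatch is not well established across lines. Live sorting at day 10, when two-way agreement can pass 90%, is an alternative once validated, provided that stage suits the archived samples. Her existing profiles should be relabeled as reporter-positive and mixed.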